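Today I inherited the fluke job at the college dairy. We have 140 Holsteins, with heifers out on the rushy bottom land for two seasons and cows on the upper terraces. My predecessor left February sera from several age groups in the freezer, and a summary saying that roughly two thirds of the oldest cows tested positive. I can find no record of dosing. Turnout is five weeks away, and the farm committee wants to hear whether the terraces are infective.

Above all, I must identify seronegative cows before turnout and retest them at housing. If they convert with only the terraces as a source, I have evidence of transmission there. That means checking where dry cows graze and whether anyone feeds cut grass.

The two thirds figure cannot answer the committee. With no dosing, a few flukes surviving from the bottom land could keep that many cows positive for years.

Meanwhile, I will get S/P% values for second-season heifers, first-lactation cows and the oldest cows, plot them by age, and collect adult faeces. A downward slope to modest values with hardly any eggs would suggest old infection. High values throughout, strong coproantigen and several shedders would suggest reinfection. One positive faecal sample only tells me that flukes are alive.

The evidence behind these patterns is thin, so my negative cows are the real check. I will test their faeces in late winter, allowing flukes time to mature. If they stay negative, I will focus control on the heifers and recheck after an unusually wet year.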